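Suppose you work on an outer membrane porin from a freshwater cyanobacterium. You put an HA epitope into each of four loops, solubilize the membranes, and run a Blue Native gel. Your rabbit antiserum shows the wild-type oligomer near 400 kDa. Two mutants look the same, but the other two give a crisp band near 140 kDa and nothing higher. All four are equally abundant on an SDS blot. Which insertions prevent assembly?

You cannot tell yet. It is tempting to think that a polyclonal sees everything, but much of its signal may come from a few epitopes. Disrupt one, bury the others between subunits, and the oligomer disappears while the small species stays bright. SDS unfolds the protein, so that blot cannot reassure you.

Once you know the mutants reach the membrane and dissolve in your detergent, split each extract between two native blots. Develop one with antiserum and one with anti-HA, each titrated under native conditions, with untagged wild type and a functional tagged porin alongside. If either shows a specific 400 kDa band, some oligomer forms.

What if neither does? HA can be buried too, which is why you also measure function. Record at least 100 bilayer insertions over three or more membranes, with a null control for crude fractions, and look for wild-type conductance. Test complementation as well. Normal channels argue for assembly, provided conductance depends on oligomer size. To claim an assembly or stability defect, you need both antibodies showing only smaller species, plus a matching functional change.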